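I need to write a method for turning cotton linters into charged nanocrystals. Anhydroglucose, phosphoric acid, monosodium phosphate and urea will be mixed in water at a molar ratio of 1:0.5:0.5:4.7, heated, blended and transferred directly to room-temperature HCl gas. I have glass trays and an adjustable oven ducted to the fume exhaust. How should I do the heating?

Ammonia fumes would be most people's concern, but your ducted oven deals with them. What matters more is that nothing purifies the solid between two chemical treatments. In such a sequence, the first has to run until its leftovers are gone, which can be long after the product looks finished.

For you, the tempting endpoint is a dry white cake. That can still contain urea and its decomposition products, which are the likely reason that undercured linters blacken immediately in HCl gas. The damage cannot be undone.

Write the endpoint in terms of weight. Record the initial dry solids, excluding water of hydration, and heat at 105 °C, since hotter curing degrades more cellulose. Plot mass divided by initial solids, and continue beyond the linear fall until the ratio settles near one half. Expect two to three days. Have the method require a small trial exposure before each batch, with further curing if the trial goes black.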